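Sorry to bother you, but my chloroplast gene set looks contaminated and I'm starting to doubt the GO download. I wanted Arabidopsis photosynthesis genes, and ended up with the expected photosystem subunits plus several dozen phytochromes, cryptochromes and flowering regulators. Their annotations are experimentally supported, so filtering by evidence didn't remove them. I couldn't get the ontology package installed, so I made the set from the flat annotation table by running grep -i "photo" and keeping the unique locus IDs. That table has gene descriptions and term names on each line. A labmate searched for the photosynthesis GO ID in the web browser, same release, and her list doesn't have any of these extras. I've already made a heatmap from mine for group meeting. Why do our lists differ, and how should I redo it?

The extras almost certainly come from the grep, and your GO download is probably fine. Searching for "photo" also matches photoreceptor, photoperiodism, photomorphogenesis and phototropism, in either the term name or the gene description. Those are real, experimentally supported annotations for light signalling and flowering genes, so evidence filtering keeps them. Your labmate searched by ID, which retrieves genes annotated to photosynthesis and, normally, its more specific descendant terms.

To confirm, run grep -i "photo" on just the lines for PHYB (AT2G18790) and see which words match.

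You can rebuild the set without installing anything:

- In the browser your labmate used, search for photosynthesis (GO:0015979), restrict to Arabidopsis thaliana, and include descendant terms.
- Use is_a and part_of relations. Include regulates only if you also want regulators of photosynthesis.
- Exclude annotations with a NOT qualifier. I'd keep all evidence codes initially, since experimental evidence alone will lose some real components.
- Export the results, reduce them to unique AGI locus IDs, and record the release and filters. With the same settings, your list should match hers.

If you prefer your local table, get the IDs of the term and its descendants from QuickGO and match them exactly against the GO ID column. Searching for GO:0015979 alone would miss genes annotated only to narrower terms, because flat tables usually list only direct annotations. Searching for "photosynthesis" has a similar weakness, since it misses names such as reductive pentose-phosphate cycle.

For group meeting, the quickest route is to ask for her export and rerun your heatmap script on it. Go back to the full expression matrix, because your original search may have missed genes too, and redo any clustering or set averages. If chloroplast-encoded genes (ATCG IDs) are absent or erratic, check whether your libraries were poly(A) selected, as those capture plastid transcripts poorly. Label the figure "photosynthesis genes", since chloroplast localization defines a much larger set.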